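A co-transfected GFP gene is meant to correct for how much DNA gets into cells. I've been reading how that fails when human cells overexpress a scarce threonine transfer RNA. GFP output can itself go up, possibly because the RNA reads other threonine codons, and dividing by it shrinks the target's apparent response.

What I take from this is that a control can look unconnected to an intervention on paper and still answer to it.

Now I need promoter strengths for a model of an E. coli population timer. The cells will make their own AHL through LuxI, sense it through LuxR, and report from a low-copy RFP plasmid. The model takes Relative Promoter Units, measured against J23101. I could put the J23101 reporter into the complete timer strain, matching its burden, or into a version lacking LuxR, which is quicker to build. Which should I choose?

The first option places my control inside the process that I'm measuring, so any reaction it has will be written into the result. J23101 is my GFP, supposedly indifferent, and accumulating AHL is my transfer RNA. The direction is a separate fact: LuxR and AHL together can repress J23101. As the culture filled with signal, my values would be inflated, and the model would get too strong a promoter.

Ordinarily I'd keep LuxR and withhold AHL, but these cells make their own. I'll therefore use the reference without LuxR, matching the backbone, reporter, ribosome binding site and promoter–reporter junction. I'll measure the LuxR cassette's burden separately, in cells that make no AHL. If I build the fully matched strain, it will be only to measure repression. Every number in the model gets the LuxR-free denominator.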